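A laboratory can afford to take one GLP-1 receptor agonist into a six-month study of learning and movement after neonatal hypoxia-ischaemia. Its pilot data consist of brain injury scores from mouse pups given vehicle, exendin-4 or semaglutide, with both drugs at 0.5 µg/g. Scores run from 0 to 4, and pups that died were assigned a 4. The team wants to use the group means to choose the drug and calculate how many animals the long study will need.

Both decisions depend on what produces a group mean. If a fraction d of pups die and survivors average S, then

M = 4d + (1 − d)S.

As a rough model, write S = U − P + H, where U is untreated injury, P is protection and H is extra damage from low blood glucose. Then

M = 4d + (1 − d)(U − P + H).

A mean close to vehicle can arise because P is small, or because H and d offset it. In injured pups, semaglutide can cause rapid, lasting hypoglycaemia and deaths at a dose where exendin-4 does not. Adding animals only estimates the same mixture more precisely, so the terms must be separated.

1. To learn whether H is plausible, measure glucose in injured pups on each treatment before injection and 30 minutes, 2 hours and 24 hours afterwards.
2. To expose d, report mortality and survivor scores alongside M. Survivors still carry H.
3. To reduce H when glucose falls, give oral glucose at 2 mg/g, remeasure and supplement further as needed.
4. To reduce both H and d, titrate each drug independently. Use single injections of long-acting semaglutide over about 0.1–0.5 µg/g.
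5. Before attributing a small P to poor penetration, check brain cAMP at 30 minutes as an indirect sign of engagement. Switching to subcutaneous dosing does not remove H.
6. To distinguish dose from supplementation, cross vehicle, the pilot dose and a lower dose with glucose or none. Protection restored at the pilot dose, against supplemented vehicle, supports masking.
7. To avoid crediting cooling to P, take temperatures once pups are back with the dam.

Choose the drug and size the long study using regimens that protect with normal glucose and no excess deaths. These doses are starting points from one strain treated immediately after injury, and step 6 is needed because causation remains unproven. If glucose never falls, drop H and investigate exposure, timing and power.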